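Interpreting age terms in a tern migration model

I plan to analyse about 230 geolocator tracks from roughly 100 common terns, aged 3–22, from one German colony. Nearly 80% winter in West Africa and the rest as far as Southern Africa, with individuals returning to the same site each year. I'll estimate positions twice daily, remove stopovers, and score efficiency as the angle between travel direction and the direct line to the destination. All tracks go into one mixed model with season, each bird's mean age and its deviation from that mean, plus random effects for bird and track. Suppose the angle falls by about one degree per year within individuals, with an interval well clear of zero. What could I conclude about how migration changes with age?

The detail that stands out is the mix of wintering areas. Birds bound for Southern Africa follow a much longer route around the continent's western bulge, so their angles to the destination may differ for purely geographical reasons. If those birds also tended to be older or younger, destination could masquerade as age.

That could affect the mean-age term, which compares different birds. Your result, however, comes from the deviation term, which compares each bird with itself. To produce that slope, individuals would have to shift towards more directly reachable destinations as they aged, and yours return to the same site each year. Destination is therefore a fixed characteristic of the bird, absorbed by its random intercept, and it doesn't explain the decline.

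You could conclude that individual terns migrated more directly as they grew older, by about one degree per year in the measured angle, averaged over the ages and seasons sampled. Because the change occurs within birds, it cannot be put down simply to less direct migrants dying young and leaving the better ones in the older age classes. That selective disappearance is assessed separately, by comparing the among-individual and within-individual slopes.

The pattern fits improvement with experience, continuing into adulthood. The model describes that change without identifying its cause, so better navigation, route choice and handling of wind remain candidate explanations.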